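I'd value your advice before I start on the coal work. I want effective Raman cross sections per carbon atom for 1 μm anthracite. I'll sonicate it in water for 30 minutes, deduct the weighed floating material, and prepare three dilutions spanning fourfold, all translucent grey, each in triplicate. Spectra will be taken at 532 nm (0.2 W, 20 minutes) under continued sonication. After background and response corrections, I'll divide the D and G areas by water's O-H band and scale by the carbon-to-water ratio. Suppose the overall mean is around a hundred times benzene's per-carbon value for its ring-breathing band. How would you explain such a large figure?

Darker suspensions shrink the probed volume, but coal and water share that volume, so the loss largely cancels in their ratio. What remains is differential attenuation between the coal bands, near 575–580 nm, and water's band, near 650 nm. For a translucent sample with an optical depth of roughly one, a 10–20% difference in extinction shifts the ratio by about 10–20%. That is far from a hundredfold, and the fourfold dilution range would expose any appreciable trend.

Absorption within each grain does not cancel. Light penetrates anthracite by roughly 0.1 μm, so perhaps only a tenth to a third of the carbon in a 1 μm particle contributes. Counting all the carbon therefore lowers the cross section, as would unnoticed settling. Breakup during sonication could expose more carbon, but would only recover some of that hidden signal.

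The likeliest explanation is electronic resonance. Benzene first absorbs in the ultraviolet, near 260 nm, and is far from resonance at 532 nm. Anthracite's extended aromatic sheets have π–π* transitions throughout the visible, strongly coupled to the carbon stretching and ring-breathing motions behind the G and D bands. Since intensity goes as the square of the polarizability derivative, a roughly tenfold larger derivative per carbon is enough. Benzene's roughly 5 × 10⁻³⁰ cm²/sr per carbon would put the coal near 5 × 10⁻²⁸, a reasonable magnitude for resonant graphitic carbon. It should be reported as an effective value for this particle size and wavelength, with the intrinsic value probably higher.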